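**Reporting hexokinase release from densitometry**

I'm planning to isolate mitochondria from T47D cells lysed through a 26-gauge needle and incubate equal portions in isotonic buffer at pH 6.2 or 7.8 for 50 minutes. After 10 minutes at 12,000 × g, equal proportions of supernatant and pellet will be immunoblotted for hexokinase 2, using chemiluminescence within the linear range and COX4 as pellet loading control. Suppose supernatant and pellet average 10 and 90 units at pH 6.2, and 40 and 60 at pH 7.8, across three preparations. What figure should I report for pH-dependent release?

Supernatant hexokinase counts as released only if the mitochondria stayed in the pellet. Here, 10 minutes at 12,000 × g is ample to sediment them, and minor carryover should be similar at both pH values. To explain this difference, about a third of the mitochondria would have to escape the pellet only at pH 7.8, which is implausible and would show as reduced pellet COX4.

Calculate release as supernatant divided by supernatant plus pellet. Report **10% release at pH 6.2 and 40% at pH 7.8, an increase of 30 percentage points** (fourfold), with the standard deviation of the paired differences across your three preparations.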